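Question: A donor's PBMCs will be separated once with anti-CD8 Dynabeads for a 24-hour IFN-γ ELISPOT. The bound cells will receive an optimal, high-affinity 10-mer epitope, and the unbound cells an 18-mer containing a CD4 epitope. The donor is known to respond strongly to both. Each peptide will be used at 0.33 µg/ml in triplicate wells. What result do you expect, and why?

Model answer: Two cell types share one dose, which can hide a response if either needs more stimulus than it gets. With 18-mers, CD8 responses can disappear at 0.33 µg/ml and call for about 3.3. That problem, however, belongs to long peptides. These CD8 cells receive an optimal 10-mer, which binds class I molecules directly and remains active at the low dose.

Both fractions should therefore give clear spots. CD8 cells work on their beads without added presenting cells, probably by presenting among themselves, so one separation supplies both assays from half the usual blood. The CD4 cells are rightly left unbound and lightly dosed, as limited evidence links both capture and tenfold more peptide to roughly threefold losses. Plate both fractions as planned, at 0.33 µg/ml.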